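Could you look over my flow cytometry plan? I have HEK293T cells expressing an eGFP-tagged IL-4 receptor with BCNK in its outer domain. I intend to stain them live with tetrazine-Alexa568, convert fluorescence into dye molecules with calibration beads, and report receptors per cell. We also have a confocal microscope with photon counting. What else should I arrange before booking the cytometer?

Arrange to measure what share of receptors carries dye, since beads only count fluorophores. At one site on this receptor, your dye and cells give a brief burst of labeling followed by a crawl, leaving about four fifths unmarked after five minutes. Pushing the dose gains little and can damage cells. Labs differ on this, so test yours.

Stain chilled aliquots on ice with 1.6 µM dye for 2, 5 and 30 minutes, including BCNK-free cells for background. On the confocal, use fluorescence correlation spectroscopy to find the molecular brightness of eGFP and BCNK-reacted dye. Divide membrane count rates from 15-40 cells by those brightnesses. The labeled share is 0.8 × dye molecules ÷ eGFP molecules, allowing for dark eGFP. A saturating, fully labeled 1:1 ligand should read 100% on BCNK-free receptor.

This procedure repeats well, though nobody has directly checked it against calculated yields. Stain the cytometry samples identically, down to cell density, washes and ligand state, and divide each bead-derived count by the share you measured.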